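When you measure drug potency against tdTomato-expressing Leishmania inside macrophages, a red reporter does not protect you from flavonol interference. In a plate reader, the aglycones galangin and fisetin raise the background from about 30 µM, and morin from about 75 µM. The dose response disappears, so fluorescence gives no IC50 and an active compound can look inactive. Neither washing nor blank subtraction removes this background, though that evidence is thin. Agreement between fluorescence and counts for a reference drug such as miltefosine does not clear your test compounds.

The cause is not established. The compounds' own green fluorescence may spill into the red channel.

For flavonol aglycones, plan for microscopy. Run a dose series and compare fluorescence with amastigote counts. If counts fall with dose while the signal stays flat or rises, trust the counts. To look for background directly, compare compound-treated and vehicle-treated uninfected macrophages, handled exactly like the infected wells. Discard fluorescence readings at doses where the compound adds appreciable signal relative to the parasites. If the readable doses give no IC50, report only percent inhibition from them.

Counting is a workable way to get the IC50:

1. Infect macrophages on chamber slides and treat them, keeping untreated infected controls. A 48-hour treatment works.
2. Stain with Diff-Quik and count amastigotes in 200–500 macrophages per culture.
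3. Calculate the infection index as the percentage of macrophages infected × amastigotes per infected macrophage.
4. Calculate inhibition as 100 × (1 − treated index/control index), and fit the IC50 by nonlinear regression. If inhibition never reaches half, report the IC50 as above your top dose.

Measure macrophage toxicity over the same exposure and report selectivity as CC50/IC50. Galangin harms macrophages near its IC50, and fisetin harms them at doses too low to halve the infection.

The concentrations above apply to L. amazonensis in RAW 264.7 cells, with 535/25 excitation and 595/35 emission filters, so find where interference starts in your own setup. The glycoside rutin gives no detectable background and a similar IC50 by both methods. Galangin does give a fluorescence IC50 against free promastigotes, so success without host cells does not validate the intracellular assay. Whether the problem extends to other aglycones such as quercetin, to primary macrophages, or to other reporters and filters is not established, so check those too.

Use fluorescence only for compounds and doses that you have shown to be free of interference. Where interference hides the dose response, take the IC50 from counts.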